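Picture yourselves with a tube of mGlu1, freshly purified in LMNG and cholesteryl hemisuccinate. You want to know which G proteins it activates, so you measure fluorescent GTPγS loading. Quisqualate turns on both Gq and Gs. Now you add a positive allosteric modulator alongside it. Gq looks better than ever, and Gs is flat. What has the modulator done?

Most of you will say that it selected a conformation that excludes Gs. Perhaps it did. But your receptor is sitting in a micelle, and in a micelle one response can vanish under one ligand condition while the rest look fine. The cholesterol analog is no guarantee. Repeat the assay all week, and you repeat the detergent too.

So give the receptor a bilayer. Put some of that same preparation into 12% bicelles, made of DMPC and CHAPSO at 2.8 to 1. Keep it cool enough to stay stable. Test both G proteins with nothing, each ligand, and the pair, at saturation. Use Dunnett's test against the ligand-free bicelles.

Does Gs come back? Then its disappearance depended on the environment. Does it stay away, and does the pair also fail to raise cAMP in cells while still raising IP1? Now you have a case for selectivity. In those cells, use full-length receptor and coexpress a transporter to clear ambient glutamate.

We have little evidence on how often detergent misleads us this way, so find out for your own receptor before you name a mechanism.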